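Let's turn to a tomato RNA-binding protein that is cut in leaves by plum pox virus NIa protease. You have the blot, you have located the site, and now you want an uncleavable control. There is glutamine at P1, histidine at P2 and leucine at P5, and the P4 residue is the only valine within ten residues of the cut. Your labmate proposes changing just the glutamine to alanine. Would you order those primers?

Yes, you should. That substitution can fall short when P5 is also valine, probably because the enzyme slips one residue upstream, using that valine as P4 and your new alanine as P1′. Then you would change P2 to alanine too. But slide this cut upstream and leucine lands at P4. Slide it one or two places either way, and there is no other valine to anchor it. So make the single mutant, tag both ends, and confirm that fragments are absent, with wild-type substrate and inactive protease as your controls.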